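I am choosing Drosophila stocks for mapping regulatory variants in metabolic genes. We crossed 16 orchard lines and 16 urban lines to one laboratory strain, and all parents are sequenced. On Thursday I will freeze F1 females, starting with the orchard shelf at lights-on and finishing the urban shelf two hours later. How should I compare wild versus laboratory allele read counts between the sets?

Each count captures expression at the moment of freezing, and alleles can follow different daily rhythms. Your schedule would make such drift inseparable from origin, leaving a confounded comparison.

Instead, alternate orchard and urban vials, mix their shelf positions and note every freezing time. Using precision weights, fit log2(wild/laboratory) = origin + shelf + a cubic in freezing order.

In field plants, order can shift more ratios than ancestry within about 90 minutes. The size in incubator flies is less certain and may be smaller, so compare origin effects with and without the order terms.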